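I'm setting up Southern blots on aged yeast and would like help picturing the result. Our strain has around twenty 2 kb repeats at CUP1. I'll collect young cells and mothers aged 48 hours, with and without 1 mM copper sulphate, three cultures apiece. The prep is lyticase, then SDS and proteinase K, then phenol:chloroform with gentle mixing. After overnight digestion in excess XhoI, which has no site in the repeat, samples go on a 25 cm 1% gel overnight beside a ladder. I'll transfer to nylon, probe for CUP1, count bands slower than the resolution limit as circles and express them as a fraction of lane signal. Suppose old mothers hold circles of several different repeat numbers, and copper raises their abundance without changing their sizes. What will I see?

You should see a strong chromosomal band in every lane, with a ladder of fainter, slower bands above it in the old mothers. With copper, those extra bands will sit at the same positions but make up more of the lane signal. Young cells should show little or none of the ladder.

XhoI cuts on either side of the array, releasing a linear fragment of roughly 40 kb plus flanking DNA. A conventional 1% gel stops separating linear molecules at roughly 20–30 kb, so this fragment runs at the resolution limit. Circles made of CUP1 repeats have no XhoI site and survive intact. Large circles, especially nicked ones, are held back by the agarose and can run more slowly than any linear fragment. Different repeat numbers give distinct bands, although one size can appear in both supercoiled and relaxed forms, so your linear ladder won't size them. The smallest circles may run ahead of the chromosomal band, outside your counting window.

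Could the slow bands be chromosomal DNA running oddly? Longer linear pieces, including partial digests, simply join the band at the resolution limit. To lag behind it, they would need to be protein-bound, tangled or branched. Proteinase K and phenol remove the protein, and overnight digestion in excess XhoI breaks up the bulk DNA. Any remaining tangles or branched intermediates would mainly give signal in the well or a smear, rather than a reproducible series of sharp bands. Counting the discrete slow bands as circles is therefore sound.

Use an unsaturated exposure, subtract local background, exclude the wells, and divide the summed circle bands by the lane signal. Across your three cultures, that fraction should be lowest in young cells, higher in old mothers and highest in mothers aged in copper.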